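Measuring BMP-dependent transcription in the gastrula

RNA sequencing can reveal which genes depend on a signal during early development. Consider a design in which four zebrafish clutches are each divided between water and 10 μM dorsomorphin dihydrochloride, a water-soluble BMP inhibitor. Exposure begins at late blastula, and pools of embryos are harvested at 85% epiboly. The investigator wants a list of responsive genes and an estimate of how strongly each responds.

Dechorionate the embryos in both arms before exposure begins. Dosing intact eggs is attractive when many pools are needed, and small molecules are commonly assumed to cross the chorion. Yet this treatment, which moderately dorsalizes naked embryos, is reported to be far less effective on intact ones. Fold changes would shrink and real targets could be missed. Deeper sequencing cannot restore a response that never occurred.

Prepare the inhibitor at 10 mM in water and hold aliquots at −80°C. Line the dishes with 1% agarose in E3 to prevent sticking, keeping the layer thin so that it dilutes the drug as little as possible.

When each clutch is about 3 hours old, immerse it in 0.5 mg/mL pronase and swirl gently. End the digestion when chorions begin to collapse, using three washes of E3. Thereafter, handle embryos under liquid with a wide, fire-polished glass pipette, and replace injured ones from a reserve.

Between sphere and dome (4–4.3 hours), move groups of about 30, in very little liquid, into 5 mL of E3 containing 5 μL of either stock or water. Incubate in darkness at 28°C and harvest for RNA by morphological stage.

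Validate the treatment before making libraries. Fix some siblings at 85% epiboly in 4% paraformaldehyde overnight at 4°C, wash, and store in methanol for in situ hybridization. Look for ventral extension of the strong dorsal aldh1a2 domain and loss of specifically ventral cyp26a1. Raise others to check for elongation during early somitogenesis and tail defects at one day. A poor response calls for confirming chorion removal before any dose increase, which could add off-target changes to the gene list.

Support for the chorion effect is limited to an unquantified observation from a single laboratory, and its mechanism is untested. To assess it locally, compare dorsalization in intact and naked clutchmates, each given drug or water.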